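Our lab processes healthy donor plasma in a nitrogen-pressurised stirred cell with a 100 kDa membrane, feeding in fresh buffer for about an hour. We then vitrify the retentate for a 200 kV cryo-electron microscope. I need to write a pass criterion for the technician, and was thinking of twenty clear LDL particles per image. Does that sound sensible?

Pass grids on discernible VLDL, filled spheres of 30–80 nm, in thin vitreous ice. Like a spin filter, your membrane retains immunoglobulins, fibrinogen and some albumin despite washing, and these overlap in projection and obscure LDL. Expect graininess, occasional small vesicles and only putative LDL. A 35 nm size exclusion column clears the background but depletes LDL as well, so pilot density isolation if you need LDL. The evidence is qualitative and from one setup, so check yours by comparing purified LDL in buffer with an equal spike into retentate.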